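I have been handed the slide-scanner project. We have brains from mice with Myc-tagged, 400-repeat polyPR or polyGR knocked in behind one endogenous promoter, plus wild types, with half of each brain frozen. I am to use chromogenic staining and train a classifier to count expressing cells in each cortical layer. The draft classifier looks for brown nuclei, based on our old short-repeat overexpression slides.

Before training anything, I need to know whether there is something to count. Those old slides do not predict how long polyPR behaves at endogenous expression. Its sections may resemble wild type even if Myc reveals polyGR beautifully. A PR antibody would not settle matters, since it also needs accessible epitope in fixed tissue. My classifier could report zero in an expressing mouse.

So I will start at the freezer. For qRT-PCR, I will put one primer across a shared upstream exon junction and one in Myc, then calculate 2^(−ΔΔCt) against a housekeeping gene and the polyGR line. For protein, I will homogenize in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. Supernatants go into sandwich immunoassays for each repeat, with all three genotypes included.

The evidence for failed staining is narrow, so I will still pilot both antibodies and count wherever signal exceeds wild type. If polyPR appears only in lysate, I will write that it is expressed and its distribution is unknown. I cannot borrow the polyGR map.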